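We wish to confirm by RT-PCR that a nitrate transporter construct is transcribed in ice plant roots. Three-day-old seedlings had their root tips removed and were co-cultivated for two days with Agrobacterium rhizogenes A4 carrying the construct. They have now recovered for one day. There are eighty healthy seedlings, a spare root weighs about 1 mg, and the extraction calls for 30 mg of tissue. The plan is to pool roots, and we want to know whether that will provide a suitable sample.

Start from where the signal comes from. A pool contains transgene RNA only from tissue that received and expressed the DNA. For n seedlings, the expected number contributing is n × p, where p is the chance that a seedling expresses in the harvested organ.

With A. tumefaciens EHA105, p for young ice plant roots is about zero as judged by GUS staining, despite the wound there, so one harvests cotyledons. These seedlings received A. rhizogenes A4, however, which gives expression in nearly all roots as well as cotyledons one to two days after co-cultivation. Thus p is close to one, and pooling roots is right.

The pool size follows from mass alone: n = 30 mg / 1 mg = 30 roots, most of which should contribute. Harvest today, since most seedlings lose expression within about a week. Blot, freeze and extract as usual, then run a plant reference with no-RT and plasmid controls. The evidence for A4 is limited and relies on a reporter bacteria might also express, so intron-containing GUS staining is a useful confirmation.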